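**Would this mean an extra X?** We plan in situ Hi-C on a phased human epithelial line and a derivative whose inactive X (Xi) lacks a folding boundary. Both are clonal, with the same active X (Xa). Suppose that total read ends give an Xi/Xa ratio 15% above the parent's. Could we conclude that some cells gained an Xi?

**Best answer.** Random inactivation would be most people's worry, but your cells all silence the same homolog. I'd look instead at measuring amount with a score that may also respond to shape. Whichever group has more of a score-raising trait seems to have more of the thing measured. In learning tasks, people with strong habits keep choosing a formerly rewarded option, and get scored as explorers.

Your derivative could likewise owe its surplus to folding, so you couldn't yet claim a gain. In mouse DNase Hi-C, within-chromosome (cis) pairs inflate the Xi, sometimes more in edited clones than in their parent. For your system that is only a suspicion, so recount using between-chromosome (trans) pairs alone, excluding Xi–Xa pairs, and normalize to the autosomal allelic ratio. A real gain should persist, whereas a contact artifact should fall to about 1. Confirm with genomic DNA.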